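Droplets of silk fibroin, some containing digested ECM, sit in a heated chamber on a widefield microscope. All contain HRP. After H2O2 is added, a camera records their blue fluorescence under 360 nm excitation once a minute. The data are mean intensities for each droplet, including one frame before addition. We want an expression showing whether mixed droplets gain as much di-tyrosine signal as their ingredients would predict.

Image ECM-only droplets with both reagents, and zero them at their minimum, tmin. To see why, write

F(t) = F(0) − L(t) + G(t),

where G is crosslink signal and L is background loss, which grows for roughly ten minutes and increases with peroxide. Subtracting F(0) or a peroxide-free droplet leaves G − L. If L has levelled off by tmin, then E(t) = F(t) − F(tmin) approximates subsequent gain.

Compare each blend's rise with silk's rise plus E(t). They may differ, since mixing could alter L or G. Evidence is limited, so time the dip yourself.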